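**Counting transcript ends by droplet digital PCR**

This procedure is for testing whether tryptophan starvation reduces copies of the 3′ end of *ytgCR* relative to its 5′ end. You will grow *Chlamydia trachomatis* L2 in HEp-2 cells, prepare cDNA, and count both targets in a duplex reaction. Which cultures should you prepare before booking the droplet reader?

Most people would simply withdraw tryptophan and check *trpB*. However, withdrawal induces that marker without polarizing *ytgCR*, and precise counting cannot compensate.

1. Prepare replete and tryptophan-free cultures to isolate the medium's effect.
2. Give a third culture tryptophan-free medium with 120 µM indolmycin, because this does lower the ratio.
3. Match cell line and timing so that only treatment differs.
4. Count *trpB* and both ends in each sample to distinguish starvation from polarity.

Troubleshoot if neither treatment lowers the ratio, use medium alone if both do, and retain indolmycin if only it works.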